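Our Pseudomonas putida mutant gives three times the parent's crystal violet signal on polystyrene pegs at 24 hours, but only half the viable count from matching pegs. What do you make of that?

My best bet is that the mutant makes more matrix per cell. Crystal violet stains matrix and dead cells as well as live ones, so the two measurements needn't agree. I wouldn't trust the lower count yet, though, because a stickier biofilm is also harder to remove and disperse, and each clump gives only one colony.

Check recovery first. Stain pegs after your usual removal step, alongside untreated and sterile pegs, and examine the recovered suspension under phase contrast. Heavy residual stain suggests incomplete removal, while clumps mean you're undercounting. For either, try 5, 10 and 20 minutes in a sonicating bath, followed by vigorous mixing, and use the time at which counts plateau. Treat planktonic cells alongside to check that you aren't killing them.

The other possibilities are more dead cells or different timing. P. putida biofilms often disperse as nutrients run out, so 24 hours may catch the strains at different stages. Sample at 6, 12, 24 and 48 hours, measuring planktonic growth too in case the mutant simply grows poorly.

If the gap survives those checks, image intact pegs with live/dead and matrix stains, remembering that propidium iodide also stains extracellular DNA. Abundant matrix around relatively few cells would support overproduction. Until then, report stained biomass and recoverable counts separately.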